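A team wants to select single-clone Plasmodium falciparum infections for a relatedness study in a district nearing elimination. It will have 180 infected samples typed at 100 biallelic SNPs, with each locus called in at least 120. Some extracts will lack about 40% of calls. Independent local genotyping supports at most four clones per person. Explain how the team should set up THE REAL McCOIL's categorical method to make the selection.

Model answer: The obvious worry where malaria is scarce is having too few infections, but 120 per locus comfortably exceeds the default minimum of 20.

More important is that selection rests on a hidden count, fitted alongside other unknowns within a range the analyst supplies. One cannot assume that the data will exclude absurd parts of that range. An imperfect fit may put individual samples there while handling the rest well.

Here the count is the number of clones, and maxCOI sets its range. Simulations of low transmission show that a generous maxCOI can give very high estimates to single-clone samples with no heterozygous calls, especially those with many missing or minor-allele calls. Poorly fitted allele frequencies may contribute, though the cause is unsettled. The team could therefore discard usable samples, including genetically unusual ones of particular interest for relatedness.

It should set maxCOI to 4, following the independent genotyping, and keep the starting value, M0, within that limit. This reduces the error without guaranteeing its removal. Each sample's fractions of missing, heterozygous and homozygous minor-allele calls should be tabulated beside its estimate. The team should then rerun with other caps and starting values, comparing the lists of single-clone samples. A wholly homozygous sample whose estimate leaps between runs should be treated as an artifact and not rejected as mixed.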